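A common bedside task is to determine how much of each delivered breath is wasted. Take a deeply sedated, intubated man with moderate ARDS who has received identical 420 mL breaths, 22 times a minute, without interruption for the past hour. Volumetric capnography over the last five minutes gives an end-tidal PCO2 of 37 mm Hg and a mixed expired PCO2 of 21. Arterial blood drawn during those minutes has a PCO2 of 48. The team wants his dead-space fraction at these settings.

First establish which breaths produced the numbers. Dead space is not a fixed property of the lung. After a 10-second end-inspiratory hold and a 4-second expiration, the average arterial-to-end-tidal gap disappears, and the first exhalation slightly exceeds arterial PCO2. A fraction derived from ordinary breathing therefore cannot predict such a breath, nor can such a breath represent ordinary breathing.

This man's ventilation was uninterrupted, and the question concerns that same pattern. The standard calculation applies.

1. Check the measurements. The capnograph should be calibrated, the circuit and cuff free of leaks, and the blood sample free of bubbles and promptly analysed.

2. Apply the Enghoff form of the Bohr equation, VD/VT = (PaCO2 − mixed expired PCO2) / PaCO2. Here it gives (48 − 21) / 48, or about 0.56. Use the mixed expired value because it represents the entire breath, including gas from the conducting airways.

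3. Convert the fraction to a volume. Multiplying by 420 mL gives about 236 mL per breath, provided the tidal volume has been compensated for gas compressed in the tubing.

4. Calculate effective ventilation. The remaining 184 mL, delivered 22 times a minute, amounts to about 4.0 L/min out of a total of 9.2.

5. If the end-tidal index is also wanted, calculate (48 − 37) / 48, or about 0.23. Label it separately, since it largely leaves out airway dead space. The underlying gap of 11 mm Hg is unremarkable in ARDS.

6. Record tidal volume, rate, PEEP and body position alongside the result, and measure again if they change.

Report a dead-space fraction of 0.56 at the current settings. As always with the Enghoff equation, this includes the effects of shunt and uneven matching of ventilation to perfusion. No additional ventilator manoeuvre is needed.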